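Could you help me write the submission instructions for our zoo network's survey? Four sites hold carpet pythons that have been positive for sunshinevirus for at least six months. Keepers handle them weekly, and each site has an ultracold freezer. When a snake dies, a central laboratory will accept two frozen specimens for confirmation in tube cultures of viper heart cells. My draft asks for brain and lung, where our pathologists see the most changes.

Change the request, and start collecting while the snakes are alive. After months of infection, brain and lung are unlikely to yield virus despite their lesions, whereas shedding persists and fluctuates. Have keepers freeze weekly oral-cloacal swabs in buffered saline. Submit each snake's highest-load swab by qPCR, to be clarified and filtered at 0.45 µm before culture. Make pooled liver and kidney the second specimen, and fix brain and lung for histology. Experience with this ranking is limited, so review recovery by specimen type as submissions arrive.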